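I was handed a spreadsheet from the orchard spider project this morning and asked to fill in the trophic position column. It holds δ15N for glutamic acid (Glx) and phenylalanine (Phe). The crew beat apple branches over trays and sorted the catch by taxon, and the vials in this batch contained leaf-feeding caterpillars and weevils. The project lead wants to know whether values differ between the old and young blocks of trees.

The project name makes me pause. Spider tissue appears to gain only about 1.9‰ in Glx−Phe over the diet, against the usual 7.6‰, and without a separate term it reads about 0.75 of a level low. But these vials held insects that ate leaves. Their nitrogen has passed through no spider feeding step, so I have nothing to correct.

Apple is a C3 plant, with a producer difference of −8.4‰. I will calculate TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64 as usual and compare the blocks.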